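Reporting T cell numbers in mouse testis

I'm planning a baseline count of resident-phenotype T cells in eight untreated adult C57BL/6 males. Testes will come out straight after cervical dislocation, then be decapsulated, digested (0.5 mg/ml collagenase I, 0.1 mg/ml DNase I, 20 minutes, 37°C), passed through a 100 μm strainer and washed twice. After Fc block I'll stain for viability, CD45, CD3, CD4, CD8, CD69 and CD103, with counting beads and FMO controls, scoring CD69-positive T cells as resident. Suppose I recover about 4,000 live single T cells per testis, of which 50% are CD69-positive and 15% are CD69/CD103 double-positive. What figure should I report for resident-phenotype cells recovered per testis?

My first thought is that these testes aren't perfused, so some recovered T cells will come from blood. At a rough estimate, a testis holds a microlitre of blood containing one or two thousand T cells, and fewer will remain after removal of the capsular vessels and processing losses. That could noticeably inflate the total and dilute the resident percentage. However, only a few percent of circulating T cells in untreated mice express CD69. Even if 1,000 recovered cells came from blood and 5% were positive, they would add just 50 to a count of 2,000.

Could digestion induce CD69? Substantial new surface expression generally takes an hour or more of stimulation, so I wouldn't expect twenty minutes at 37°C to matter, with the cells kept cold afterwards.

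I would therefore report about 2,000 CD69-positive resident-phenotype T cells recovered per testis, from 4,000 × 0.50. About 600 of these, or 15% of all T cells, also express CD103, and they are a subset of the 2,000. The wording "resident-phenotype cells recovered" fits what is measured, and the figure needs no correction for blood.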